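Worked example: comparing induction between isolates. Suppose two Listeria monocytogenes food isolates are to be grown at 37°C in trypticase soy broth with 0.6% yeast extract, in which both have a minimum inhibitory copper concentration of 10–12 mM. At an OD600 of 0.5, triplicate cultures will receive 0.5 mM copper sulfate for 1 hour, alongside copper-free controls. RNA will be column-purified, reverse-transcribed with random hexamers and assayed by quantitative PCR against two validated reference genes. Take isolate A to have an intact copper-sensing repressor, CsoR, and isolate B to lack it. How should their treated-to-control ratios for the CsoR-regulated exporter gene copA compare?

Isolate A should show a large treated-to-control ratio, probably severalfold or more, while isolate B should give a ratio close to 1.

In A, CsoR binds the operator and keeps copA transcription low until copper enters the cell. Binding of Cu(I) releases the repressor from the DNA, and the transcript rises. In B, there is no repressor to release, so copA is already highly expressed in the control and added copper changes little.

Could the copper slow growth enough to alter expression nonspecifically? That would require a dose approaching the inhibitory range, but 0.5 mM is only about 4–5% of the minimum inhibitory concentration measured in this same broth. The exposure lasts just an hour, both isolates are equally tolerant, and the reference genes correct for broad shifts in RNA. Growth inhibition is therefore too slight to affect the comparison.

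The low ratio in B reflects a high baseline. Its untreated cultures should contain much more copA transcript than those of A, at a level similar to or above that of copper-treated A.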